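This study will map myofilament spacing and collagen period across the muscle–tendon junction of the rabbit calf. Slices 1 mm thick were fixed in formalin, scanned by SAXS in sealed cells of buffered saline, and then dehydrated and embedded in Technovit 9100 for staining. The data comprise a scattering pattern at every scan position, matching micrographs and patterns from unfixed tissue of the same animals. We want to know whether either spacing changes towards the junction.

Centre all fitting windows on the native positions measured in the unfixed references. What matters is the treatment each slice had received when it met the beam. Had scanning followed Technovit embedding, the collagen peaks could have disappeared and the muscle peaks moved to about 1.4 times their native q. These slices were embedded only afterwards, and formalin alone leaves both sets near native, so no shrinkage factor will be applied.

Muscle starting positions, expected near 0.17 and 0.30 nm⁻¹, will be refined on summed equatorial sectors. Each pixel will then be fitted with two Gaussians plus background, and spacings calculated as d = 2π/q. We will accept fits whose positions have a ratio near √3 and whose scattering lies across the fibres.

Collagen will be fitted at its fifth and sixth meridional orders, near 0.47 and 0.56 nm⁻¹, because the third can overlap a muscle peak. The period follows from D = 2πn/q. Collagen peak intensity, checked against the micrographs, will locate the tendon, and both spacings will be plotted against distance from its edge.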